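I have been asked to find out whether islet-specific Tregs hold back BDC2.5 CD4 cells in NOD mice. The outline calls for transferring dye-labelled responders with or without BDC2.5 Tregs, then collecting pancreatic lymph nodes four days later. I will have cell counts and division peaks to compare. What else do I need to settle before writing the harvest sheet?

I should take spleens too. In mouse coronavirus encephalitis, antigen-specific Tregs can swell responder numbers in the draining node while reducing them elsewhere, making suppression resemble enhancement. That isn't established in autoimmunity, so I'll start with the extra organ, which costs no extra mice. I need absolute responder counts, with Tregs excluded, and dye profiles from both sites. If both show fewer, less-divided responders, I'll record suppression on day 4. If they conflict or show no decrease, I'll add days 5 and 6 before passing judgement on the Tregs.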